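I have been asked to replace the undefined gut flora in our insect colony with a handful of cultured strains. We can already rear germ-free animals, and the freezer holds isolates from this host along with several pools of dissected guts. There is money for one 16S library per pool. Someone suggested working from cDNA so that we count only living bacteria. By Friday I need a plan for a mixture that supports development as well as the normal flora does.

What does the survey have to tell me? It has to say how many cells of each strain to pipette. Reads from cDNA track ribosomes, and ribosomes per cell vary with taxon and growth state. RNA could inflate the leader, shrink its partners or put a different genus on top. That matters because strains that support a host in one ratio can be worse than no bacteria in another. I will spend the libraries on DNA.

1. I will extract total DNA from the replicate pools with a bead-beating soil kit and amplify V3–V4.
2. After matching the dominant genera to our isolates, I will calculate each share as that member's mean relative abundance divided by the sum for all chosen members. This raises the leader's share, so I will add members if it lands far above its surveyed range.
3. Plate counts of the natural feeding substrate will set the total dose.
4. I will grow the strains separately, bring them to equal viable density in nutrient-free buffer, and combine volumes according to the shares.
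5. I will compare survival and weight with natural-community and germ-free controls, counting each dish as one replicate. Survival below germ-free would mean harm. Hatching can look normal even then, so it cannot be my test.
6. I will culture survivors' guts to check composition, since the host may not correct my proportions. If the animals do badly, I will reduce the dominant strain before swapping any out.

DNA still counts dead cells and is skewed by gene copy number. The evidence on recipes is thin, and results differ between labs, so step 5 has to confirm this default in our colony. RNA can wait until we have a question about activity.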